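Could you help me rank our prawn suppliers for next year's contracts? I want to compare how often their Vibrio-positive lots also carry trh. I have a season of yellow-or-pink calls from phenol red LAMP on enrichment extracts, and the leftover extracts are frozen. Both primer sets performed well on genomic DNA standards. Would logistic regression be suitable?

Ordinarily you would regress those calls on supplier, but that treats every pink tube as negative. In prawn extract, one primer set can amplify without acidifying enough to turn yellow, despite good standards and a positive species reaction. Suppliers could look falsely clean.

First spike target-free prawn with 1 to 10,000 CFU per portion in replicated tenfold steps, and process it normally. For each target, compare the detection limits by colour, gel and qPCR. If colour lags, or you cannot run this check, retest the frozen trh-negative extracts by qPCR. Then fit your regression to the corrected calls.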